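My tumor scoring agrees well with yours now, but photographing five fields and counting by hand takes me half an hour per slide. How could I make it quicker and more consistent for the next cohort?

Scan the slides and let QuPath, which is free, do the counting. Once set up, it should take about five minutes of your time per slide.

- Outline viable tumor, excluding necrosis and folds, with treatment groups hidden.
- For DAB staining, tune Positive Cell Detection on about ten slides you've already counted, comparing the same fields, then confirm on a few others.
- Lock the settings, run the batch and glance over every overlay.
- Stain the cohort together with a control section, since staining drift undermines fixed thresholds.

Without a scanner, batch your five photographs through QuPath, keeping exposure and white balance fixed and choosing fields on a grid. Aim for at least 1,000 tumor cells per slide, and hand count one slide in ten to check that agreement holds.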